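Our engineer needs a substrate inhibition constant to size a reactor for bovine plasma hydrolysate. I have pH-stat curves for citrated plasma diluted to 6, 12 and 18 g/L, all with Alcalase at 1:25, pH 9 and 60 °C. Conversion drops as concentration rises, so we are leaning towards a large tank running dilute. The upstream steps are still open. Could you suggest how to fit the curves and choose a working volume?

Hold off on fitting, because small solutes in plasma can mimic substrate inhibition. They can also remove about a third of the measured conversion at low loading, so a larger tank may recover little of the loss.

1. Save some feed, and dialyse the rest cold against distilled water with a cutoff near 14 kDa. Continue water changes until conductivity remains around 1 µS/cm.
2. Determine protein in the retained liquid, whose concentration will have changed, and recalculate dilutions and enzyme additions.
3. Run both feeds at 6 and 18 g/L.
4. Obtain percentage conversion from 100 × milliequivalents of base / (grams of protein × 0.992 × 8.3). Verify any difference by measuring free amino groups, which helps rule out a titration artefact.

If the decline vanishes after dialysis, it gives you no grounds for a substrate inhibition constant. Cost a smaller, concentrated reactor with desalting against one using untreated feed, taking each option's own curves. Working volume is protein per batch divided by loading. Use your measured gain in that costing, since its size is not established across plasma sources.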